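Whatever remains in a sample from its source or its handling can interfere with the next reaction.

Enzymes can miss a diatom's secreted sugar polymer, mannan, in medium that has only been concentrated and desalted. Other sulfated polymers possibly inhibit them, so the mannan is purified by anion exchange before digestion.

Oxidised glutathione from blood reads low in an enzyme assay after a protective reagent is extracted with chloroform, probably because some solvent stays behind. Octanol, which barely dissolves in water, largely avoids this. In both cases, interference looks like scarcity.

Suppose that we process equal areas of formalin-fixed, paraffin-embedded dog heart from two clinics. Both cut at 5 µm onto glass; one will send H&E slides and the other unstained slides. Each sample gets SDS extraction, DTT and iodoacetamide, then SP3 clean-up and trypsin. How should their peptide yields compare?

Only one set brings an additive into the reactions.

| Target | Suspected companion | Vulnerable step |
|---|---|---|
| Mannan | Other sulfated polymers | Enzyme digestion |
| Glutathione | Dissolved solvent | Enzyme assay |
| Heart protein | Eosin | Alkylation and subsequent digestion |

Suspect a lower yield from the stained slides, which could be mistaken for poor preservation at that clinic. In human brain the shortfall can reach 80%, probably because of eosin. Its size in dog heart needs checking.

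Unlike the solvent, the stain cannot be swapped, as it is already on the tissue. Perform SP3 clean-up before reduction and alkylation in both sets:

- Bind the lysate proteins to beads with 2.5 volumes of acetonitrile.
- Wash twice with 70% ethanol and once with acetonitrile.
- Resuspend, reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide, and digest.

Test both orders on stained and unstained sections from the same few hearts, measuring peptides fluorometrically. Cleaning first should nearly close any gap.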